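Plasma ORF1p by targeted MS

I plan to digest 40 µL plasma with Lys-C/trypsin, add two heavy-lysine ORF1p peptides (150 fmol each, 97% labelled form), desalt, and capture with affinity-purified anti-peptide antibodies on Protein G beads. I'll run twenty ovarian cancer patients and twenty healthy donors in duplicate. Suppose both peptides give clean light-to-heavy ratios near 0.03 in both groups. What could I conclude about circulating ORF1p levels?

I want to know what ratio I would get with no ORF1p in the plasma. If the standard is 97% labelled and the remainder is light peptide, it gives 3/97, or about 0.031, on its own. That is roughly 4.5 fmol of light peptide per sample, which would be captured, elute and fragment exactly like the endogenous peptide. Clean peaks cannot distinguish them.

If 97% instead meant enrichment per isotopic atom, fully light peptide would be rare. But the stated figure describes the labelled form, and both peptides landing on the predicted ratio in both groups points strongly to the standard.

I also wonder about peptide left on the antibodies from affinity purification. A few femtomoles could plausibly carry over, but the standard already explains essentially the whole signal, leaving little for that source to contribute.

Taken literally, the ratio would mean about 110 pM ORF1p, or roughly 4.5 ng/mL, in everyone. That is really my background, and a true concentration of 1 pM would add only about 0.0003 to the ratio, hiding even severalfold differences at that level.

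I would conclude that endogenous ORF1p was not detected above background, with no evidence that it circulates at 110 pM or that the groups have equal levels. I would measure the heavy standards alone, then process ORF1p-free matrix with and without them to check antibody carryover. Next I would use standards with under 0.1% light peptide, reduce the spike to a few femtomoles, and establish the detection limit with recombinant ORF1p before rerunning patients.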